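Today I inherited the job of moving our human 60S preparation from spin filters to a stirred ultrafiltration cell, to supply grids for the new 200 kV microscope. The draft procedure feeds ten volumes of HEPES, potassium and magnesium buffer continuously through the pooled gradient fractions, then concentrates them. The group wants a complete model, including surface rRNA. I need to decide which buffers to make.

Ten wash volumes would remove virtually all the sucrose, risking aggregated subunits and disordered outer rRNA. I will instead dilute once, sixfold, to 12% sucrose, using (72 − pool percentage)/5 percent in the diluent. After concentrating to 2 µM, I will dilute tenfold for plunging, leaving 1.2%. That level is provisional, so I will check contrast and clumping around it on our microscope. If surface helices are missing, even with carbon support and a sharp core, I will try more sucrose before describing them as mobile.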